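Toxoplasma parasites glide poorly when one of their kinases carries a fluorescent protein and a destruction tag, even before destruction is triggered. Removing the kinase then makes gliding no worse, so it looks unnecessary. Bulk is probably to blame. My note from this reading is that a label can shift the baseline and shrink the very difference being measured.

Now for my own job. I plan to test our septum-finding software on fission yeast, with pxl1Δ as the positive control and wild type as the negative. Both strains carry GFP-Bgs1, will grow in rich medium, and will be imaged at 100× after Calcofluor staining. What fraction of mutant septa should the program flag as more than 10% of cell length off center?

I would be borrowing an expectation from an unlabeled mutant and applying it to a labeled one. Anything attached to a working protein can change its activity, and a second alteration can make that change matter. Bgs1, which builds the primary septum, corresponds to the kinase, and septum position to gliding.

The parasite would lead me to expect a damaged control. Here, though, the gap closes from the other side, which I couldn't have deduced: GFP-Bgs1 partly rescues the ring sliding and septation defects of pxl1Δ. I could end up blaming sound software for missing defects that aren't there.

So I expect fewer than the roughly 30% typical with untagged Bgs1, and essentially none in wild type. I'll use an untagged pair as the benchmark and score the same images by hand. If I run the tagged pair too, I'll note that it probably understates what losing Pxl1 does.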